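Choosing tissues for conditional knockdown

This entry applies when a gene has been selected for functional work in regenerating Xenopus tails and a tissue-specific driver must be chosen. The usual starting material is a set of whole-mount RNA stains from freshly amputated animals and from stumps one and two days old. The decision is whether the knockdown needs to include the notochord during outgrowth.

Healed stumps admit reagents to the notochord much less readily than fresh cuts, so routine staining can wrongly exclude it as a target.

1. Optimize on healed stumps, because fresh ones stain too easily to reveal failure.
2. Use proteinase K for 15 minutes and 10-minute washes in PBS with 0.2% Tween to aid entry.
3. Allow about 24 hours in BM Purple with levamisole so weak signal accumulates, watching sense controls for background.
4. Hybridize sections before rejecting a notochord driver, since these timings have limited support and cannot guarantee access.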